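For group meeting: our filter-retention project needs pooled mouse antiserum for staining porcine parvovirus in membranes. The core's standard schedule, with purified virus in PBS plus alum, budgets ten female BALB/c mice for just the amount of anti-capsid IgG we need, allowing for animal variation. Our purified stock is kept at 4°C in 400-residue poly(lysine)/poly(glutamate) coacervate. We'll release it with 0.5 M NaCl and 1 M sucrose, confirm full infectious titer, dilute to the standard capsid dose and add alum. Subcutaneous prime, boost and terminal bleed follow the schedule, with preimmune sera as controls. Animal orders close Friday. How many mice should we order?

Ten mice is the right number if our injection behaves like the core's virus in PBS plus alum. Animal variation is already in their budget, so we needn't pay for it twice. There is no allowance for a weaker immunogen, however, and ours has a different history.

Could storage or release damage the capsids? Parvovirus is very tough, and full infectious titer would be good evidence that its surface is intact. The salt and sucrose also seem minor, since they fall on dilution and disperse quickly under the skin.

The polypeptides are harder to dismiss, because nothing in our procedure removes them. Salt loosens their association, but both long chains stay in the tube, and lowering it for injection lets them complex again, possibly around the virus. Polyglutamate may also compete for binding sites on aluminium hydroxide, while polylysine can coat the negatively charged capsid. Our titration would miss this, since its endpoint is read after enormous dilution, where hardly any polymer remains. The mouse receives a far more concentrated mixture. Full infectivity therefore tells us little about how much capsid will be adsorbed or exposed to B cells.

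We can't confidently call the direction of the effect. Masking could reduce anti-capsid IgG, whereas a depot or the polycation itself could increase it. Extra animals would be a guess at an unknown yield, and preimmune sera would do nothing to prevent a shortfall. It makes more sense to supply the material the schedule was built around. Capsids are megadaltons and these chains are tens of kilodaltons, so separation is practical, and it need only be finished before the prime.

We'll order ten mice on Friday, with two changes at the bench. We'll separate virus from polymer by size exclusion while the salt is still high, then exchange into PBS, and we'll set the dose from capsid recovered after that cleanup. On that footing, we're reasonably confident that ten will provide enough serum.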